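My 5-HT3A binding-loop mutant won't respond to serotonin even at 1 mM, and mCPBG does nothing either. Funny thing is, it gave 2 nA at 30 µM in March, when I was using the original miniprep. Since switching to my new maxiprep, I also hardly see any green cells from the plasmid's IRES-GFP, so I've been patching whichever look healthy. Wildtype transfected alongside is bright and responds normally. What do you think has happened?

Your maxiprep is the likely culprit, and you've probably been patching untransfected cells. A binding mutation shouldn't affect IRES-GFP, and this mutant worked in March.

Most likely the prep contains less plasmid than you think, since RNA inflates absorbance readings. Otherwise, it may be the wrong or a rearranged plasmid, or carry endotoxin. Run equal nominal amounts of maxiprep and wildtype on a gel, cut and uncut. Faint bands mean you need to requantify, while unexpected bands suggest the wrong construct.

Transfect any remaining miniprep alongside the maxiprep, saving a little. If only the miniprep works, retransform it, prepare endotoxin-free DNA from a single colony and sequence the whole plasmid. Even a rinse of the empty tube often yields colonies. Then patch only green cells, starting at 30 µM serotonin.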